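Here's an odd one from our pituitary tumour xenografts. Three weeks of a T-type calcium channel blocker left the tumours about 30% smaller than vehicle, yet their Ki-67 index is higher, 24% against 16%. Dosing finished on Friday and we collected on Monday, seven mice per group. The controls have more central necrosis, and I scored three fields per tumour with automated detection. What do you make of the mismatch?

I suspect the weekend. Tumour size reflects three weeks of treatment, whereas Ki-67 reflects Monday, after about three days without dosing. T-type blockers can hold cells in G1, and once the drug clears they may re-enter the cycle together, giving a smaller tumour with a higher index. Check your compound's half-life in mice, since slow clearance would weaken this explanation.

Sampling is the next candidate. Three fields is too few for a heterogeneous tumour, and control fields near necrosis would pull that score down. There could also be a real size effect, because smaller, better-perfused tumours have fewer hypoxic, resting cells.

I'd work through it in this order:

1. Rescore whole sections blind, masking necrosis and stroma and treating each mouse as one data point. Check some detections by eye, since debris counted as negative nuclei lowers the index. If the gap disappears, it was probably scoring.

2. Compare the outer viable rim in both groups, and plot Ki-67 against tumour size. Similar values in matched regions would favour a size effect, while a persistent gap would favour rebound.

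3. Estimate viable volume from tumour size and necrotic fraction. Some of the controls' extra bulk is dead tissue, so 30% may overstate the benefit. Look for a growth spurt too, if you have Friday and Monday caliper readings.

4. Stain adjacent sections for phospho-histone H3 and cleaved caspase-3. High Ki-67 with few mitoses suggests slow or stalled cycling, while extra apoptosis would explain how proliferating tumours stayed small.

The decisive experiment is to collect one group a few hours after the last dose and another at 72 hours, each with vehicle controls and 50 mg/kg EdU intraperitoneally two hours before collection. Low labelling on drug followed by an overshoot would demonstrate rebound and argue for dosing seven days a week. If your line fires action potentials, it might also compensate for prolonged block and become overactive on withdrawal, stimulating growth. That is uncertain for this drug and tumour, so check by calcium imaging after washout in culture. For now, report the Ki-67 as measured three days after withdrawal.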